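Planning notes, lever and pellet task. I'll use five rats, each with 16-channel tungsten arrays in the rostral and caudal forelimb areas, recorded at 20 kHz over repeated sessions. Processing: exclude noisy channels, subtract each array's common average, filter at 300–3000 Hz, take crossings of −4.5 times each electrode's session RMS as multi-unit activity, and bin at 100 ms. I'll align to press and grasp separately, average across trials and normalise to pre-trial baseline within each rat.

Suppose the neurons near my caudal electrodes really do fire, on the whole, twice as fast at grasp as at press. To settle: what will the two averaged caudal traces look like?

The first thing I'd check is whether threshold crossings will track firing faithfully. Your threshold is fixed across each session, so it cannot rise at grasp and cancel the increase. Gaussian noise should cross −4.5 RMS roughly once every ten seconds or less, which is negligible beside tens of spikes per second. Overlapping spikes lose a few counts, while a busier background pushes a few small spikes over threshold, but at ordinary rates neither should overturn a twofold difference.

The common average could also remove real signal if all the wires saw the same spikes. However, spikes are local, so subtraction typically takes only about a sixteenth off their amplitude, equally at both events. It removes shared voltage, leaving a shared rise in firing rate intact, and it helps suppress movement and chewing artefacts.

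Finally, grasp timing could be less precise than the lever signal, flattening that peak. The jitter would need to approach the width of the burst, and video errors of a few tens of milliseconds are small against your 100 ms bins.

Expect the grasp-aligned caudal trace to stand clearly above the press-aligned one around time zero, at roughly twice the height if you divide both by the same baseline. If you subtract baseline or z-score, the order holds but the ratio changes: rates of 10, 15 and 30 per second at baseline, press and grasp give 1.5 and 3 by division, but 5 and 20 by subtraction. Each trace may also show the other event as a displaced, broader hump.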